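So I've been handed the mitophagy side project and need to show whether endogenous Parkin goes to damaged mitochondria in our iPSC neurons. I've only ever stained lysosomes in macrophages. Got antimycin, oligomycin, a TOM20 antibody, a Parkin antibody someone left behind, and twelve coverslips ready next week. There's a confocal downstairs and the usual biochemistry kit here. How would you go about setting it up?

I'd make mitochondrial fractionation and a Parkin blot the main test, with imaging as support. Endogenous Parkin is scarce and many antibodies stain nonspecifically, so immunofluorescence alone could mislead you. This week, look up your antibody and blot neuronal lysate for a band near 52 kDa, ideally beside a knockout or knockdown. If it fails, buy the PRK8 clone. Also order anti-phospho-Ser65 ubiquitin, and request extra neurons now, since coverslips won't supply enough for fractionation.

Start with 1 µM each of antimycin and oligomycin against matched vehicle, for 2 and 6 hours. Use antioxidant-free medium for all groups if you can, because standard B-27 can blunt the response. Confirm depolarisation in a spare live well with about 20 nM TMRM.

For the coverslips, use three for vehicle, three for each time point, and three for secondary-only and single-stain controls. In each trio, stain two for TOM20 with phospho-ubiquitin and one for TOM20 with Parkin, checking that the host species differ. Fix in warm 4% paraformaldehyde for 15 minutes, permeabilise in 0.1% Triton for 10, block in 3% BSA and add primaries overnight at 4°C. Neurons peel off much more easily than macrophages, so pipette gently and never let them dry. Take z-stacks of cell bodies at fixed settings and measure signal inside a TOM20 mask relative to the surrounding cytoplasm.

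For fractionation, Dounce several million neurons per condition in cold sucrose buffer with protease and phosphatase inhibitors and 10 mM N-ethylmaleimide. Clear at 800 g for 10 minutes, pellet mitochondria at 10,000 g for 15, and wash once. Blot for Parkin, with HSP60 and GAPDH as fraction markers, since Parkin promotes TOM20 degradation. Look for a modest increase in mitochondrial Parkin across three differentiations.

Phospho-ubiquitin shows PINK1 activation, so add an MFN2 ubiquitination blot as evidence of Parkin activity. If recruitment remains undetectable, try older neurons, or lightly expressed tagged Parkin as a positive control.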